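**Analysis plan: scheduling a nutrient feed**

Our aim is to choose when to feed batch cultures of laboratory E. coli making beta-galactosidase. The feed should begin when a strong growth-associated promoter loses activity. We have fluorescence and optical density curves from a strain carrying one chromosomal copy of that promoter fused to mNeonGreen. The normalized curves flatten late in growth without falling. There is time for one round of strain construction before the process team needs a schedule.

The existing curves cannot set the feed time, because stable mNeonGreen persists after transcription declines. We need faster turnover with enough signal left to measure.

1. We will add the ASV degradation tag. This is the most consequential choice. The usual compromise, AAV, owes its standing to plasmid GFP and can make a single-copy reporter undetectable even with a strong promoter. Because mNeonGreen is unusually responsive to tagging, nominally slow ASV should give a half-life of about an hour and retain over half the brightness. Any faster tag will be built only alongside it.

2. We will confirm that the host has functional ClpXP, which ASV requires.

3. We will compare the new strain with the untagged fusion at the same locus and with nonfluorescent cells. If only the tagged strain is dark, we will suspect excessive degradation and raise expression before scheduling anything.

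4. We will measure decay directly, because the supporting evidence is narrow and other laboratories' findings are mixed. After confirming drug sensitivity, we will add chloramphenicol and spectinomycin and take readings every ten minutes for three hours.

5. For each strain, we will calculate S = (fluorescence − background) / optical density, then R = S(tagged) / S(untagged). The half-life is the time at which R reaches half its starting value.

6. We will repeat this in exponential and early stationary phase, so that changing turnover is not mistaken for changing transcription. Prolonged starvation would need separate validation.

7. We will verify that the reporter tracks a known shutoff.

8. We will then locate the start of the sustained decline in replicate batches. Since fluorescence lags transcription, that point is the latest estimate of onset. We will give the process team a candidate feed window extending earlier by about one measured half-life, to be confirmed in fed cultures.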